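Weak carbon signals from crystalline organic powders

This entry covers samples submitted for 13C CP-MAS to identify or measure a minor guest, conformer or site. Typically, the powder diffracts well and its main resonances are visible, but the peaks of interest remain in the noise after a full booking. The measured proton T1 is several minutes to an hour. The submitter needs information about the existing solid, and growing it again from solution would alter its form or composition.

Dope the powder by vigorous dry milling with copper(II) chloride. A proton T1 above 1000 s can fall to about 1 s with the polymorph retained, giving roughly thirty times the signal-to-noise. Averaging alone would need about a thousand times as long to match this.

1. Assess the solid. Solvates, metastable forms, copper-reactive compounds and materials that readily become amorphous may be damaged.
2. Set aside untreated powder and collect its diffractogram, so that changes can be recognized.
3. Add anhydrous CuCl2 at mole fraction x = 0.016 to provide paramagnetic relaxation. The mass needed is sample mass × (134.45/M) × x/(1 − x), where M is the mean molar mass. At 180 g/mol, use 1.2 mg per 100 mg.
4. Ball-mill dry at 30 Hz for 30 minutes. No co-crystallization is needed, probably because spin diffusion links interior protons to the copper. Do not dismiss this step using T1 ≈ R²/(π²D), where D is the spin-diffusion coefficient, because the result depends strongly on the guessed domain radius R.
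5. Collect another diffractogram to look for new phases, a halo or peak shifts that reveal changed guest content. If any appear, start again with gentler milling.
6. Run saturation recovery with logarithmic delays around 1 s, covering 0.01–30 s. Include several much longer delays to expose poorly doped material. If recovery is sluggish, add copper or milling time and inspect structure and linewidths again.
7. Acquire with a recycle delay of 1.3 × T1, which gives the best sensitivity per hour.
8. Verify fitted populations by an independent technique, since matching diffractograms do not prove that populations were preserved.

Treat these conditions as a starting point. They derive from a single stable polymorph, are not known to be optimal, and leave open how much milling alone contributes.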